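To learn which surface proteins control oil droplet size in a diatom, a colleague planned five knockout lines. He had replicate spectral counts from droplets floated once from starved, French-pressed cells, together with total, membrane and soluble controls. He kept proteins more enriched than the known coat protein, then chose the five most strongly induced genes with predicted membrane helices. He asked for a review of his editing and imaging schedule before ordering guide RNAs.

The reviewer told him to choose the targets again first, since months of editing depended on their being droplet proteins. In a crude but usable fraction, an abundant coat protein may be no more concentrated than in any control. The marker's ratio is therefore an arbitrary boundary that can exclude real coat proteins while passing many scarce bystanders. Sorting by induction does not repair this, and requiring helices loses proteins that bind without them.

The revised plan starts by confirming intact droplets and an abundant marker, whatever its enrichment. He should retain proteins supported by at least two peptides and present in every droplet replicate, express counts per unit length as a share of each sample's total, and average those shares. Anything in the highest 10% is eligible without further evidence. With evident contaminants removed, he should tag mainly from the top, using enrichment over all controls to separate similar candidates and including a few abundant, unenriched ones.

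Guides should be ordered only after the fusions have been compared with a neutral lipid dye. The ranking has little validation, and most candidates may fail, so he should tag well over five.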